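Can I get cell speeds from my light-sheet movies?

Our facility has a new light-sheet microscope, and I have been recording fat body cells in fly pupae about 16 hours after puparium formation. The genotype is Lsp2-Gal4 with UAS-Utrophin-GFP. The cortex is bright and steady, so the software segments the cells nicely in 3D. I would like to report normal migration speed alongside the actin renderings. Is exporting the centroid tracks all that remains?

These movies arise from a probe binding the actin that propels the cell, and your steady cortex may partly be its doing. Utrophin-GFP produces an unusually stable meshwork in these cells and slows them, probably by hindering contractile waves. That happens under any microscope, so even perfect centroids would describe slowed cells.

Record again with LifeAct-GFP, which leaves speed without significant change under Lsp2-Gal4. Avoid substituting GMA-GFP: although its images lack the Utrophin abnormalities, it also disturbs speed.

To verify your insertion, drive nuclear mCherry with and without LifeAct-GFP in about 20 pupae each. Film for three hours with matching illumination, region and time step. Follow nuclei for at least 90 minutes, take distance travelled over elapsed time, and average by pupa. The ratio of reporter to control speed, minus one, is your bias. Bootstrap pupae for its confidence interval. Use 3D tracks in both groups, since projected paths are shorter.

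Finally, image every 30 seconds for 20 minutes to confirm rear-peaking waves and a patchy, shifting meshwork.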